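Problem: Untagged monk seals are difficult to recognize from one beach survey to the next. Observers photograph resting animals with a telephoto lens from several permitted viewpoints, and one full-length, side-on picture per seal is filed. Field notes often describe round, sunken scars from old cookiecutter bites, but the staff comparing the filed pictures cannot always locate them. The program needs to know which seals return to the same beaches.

Keep every photograph in which a mark can be read, from any viewpoint or distance, and judge it on focus and contrast alone. A sunken scar can look flat from the side yet show clearly from a slant, probably because the hollow is shaded. Filing only a standard profile can therefore lose the very picture that identifies the seal.

Go back to the unfiled images. For each animal and visit, choose the clearest shot of each body area from each direction, including partial views. Give focus 1, 4, or 9 points and contrast 1, 3, or 9, with 1 being best. A combined 2–4 is excellent, 5–7 is good, 10 is fair, and anything higher is poor. Note angle and obstruction in their own columns, where they cannot lower this rating.

Index the scars by position and number. Confirm a resighting only when two people agree on multiple marks, including a prominent one.

The idea comes from qualitative observations of whales, and fur may change how a hollow looks. Use tagged seals to check which viewpoints reveal known scars and whether those scars stay recognizable between seasons.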